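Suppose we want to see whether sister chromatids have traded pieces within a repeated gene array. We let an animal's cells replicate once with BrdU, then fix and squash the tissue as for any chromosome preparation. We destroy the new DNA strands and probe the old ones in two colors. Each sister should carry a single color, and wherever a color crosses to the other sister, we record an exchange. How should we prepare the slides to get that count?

Use a fixative of 13% acetic acid and 4% formaldehyde, for four to five minutes. One milliliter takes 130 microliters of glacial acetic acid, 250 of 16% formaldehyde and 620 of water.

Why abandon the familiar 45% acid? Think about what makes this assay, CO-FISH, specific. We never melt the chromosomes. A probe binds only where exonuclease III has removed the opposite strand, starting from nicks we deliberately made in BrdU-containing DNA. But the enzyme cannot tell where a nick came from. Strong acid, even in those few minutes, appears to give it entry points on either strand. Now you can have signal that owes nothing to BrdU, creating apparent exchanges or covering real ones.

So always carry tissue that never saw BrdU through the whole procedure. It should stay dark. If it lights up, lower the acid until it stays dark while the chromosomes still spread well. That control matters because our recipe comes from experience with fly testis rDNA, where the artifact's size was not measured. Your tissue may need a different concentration.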